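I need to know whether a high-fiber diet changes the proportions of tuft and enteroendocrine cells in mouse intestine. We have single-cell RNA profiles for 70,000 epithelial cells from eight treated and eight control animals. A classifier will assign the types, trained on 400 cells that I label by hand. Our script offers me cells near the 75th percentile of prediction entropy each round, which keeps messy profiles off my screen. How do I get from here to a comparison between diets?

Change the script to offer the highest-entropy cells, and remove doublets in a separate step beforehand. Your proportions inherit the classifier's mistakes, and on cleaned data a band at the 75th percentile tends to train a poorer classifier than even random picks. With scarce populations, a little misassignment can distort a diet effect.

Seed the training set with about 20 cells, rotating through the expected types and taking the unused cell with the highest average marker expression. Train a random forest on roughly 20 principal components. Score the unlabeled cells by H = −Σ p log₂ p, where p runs over predicted type probabilities. Annotate the top ten and retrain until your 400 labels are spent, discarding messy profiles only after looking at them. The advantage is unproven if many doublets survive or your labels are shaky.

Before counting, confirm that tuft and enteroendocrine cells both entered training, since an absent type can be confidently mistaken for another. Check their markers in the final calls under both diets. Then calculate proportions per mouse and compare diets with animals as the replicates.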